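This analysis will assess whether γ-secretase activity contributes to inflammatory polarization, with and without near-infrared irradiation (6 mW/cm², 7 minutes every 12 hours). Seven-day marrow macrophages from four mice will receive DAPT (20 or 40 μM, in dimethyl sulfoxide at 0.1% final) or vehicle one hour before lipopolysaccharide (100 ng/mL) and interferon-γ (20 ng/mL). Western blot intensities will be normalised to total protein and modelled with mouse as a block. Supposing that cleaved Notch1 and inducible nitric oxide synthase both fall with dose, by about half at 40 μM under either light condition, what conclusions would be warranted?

Cleaved Notch1 is a direct product of γ-secretase, so its decline shows that DAPT is reaching its target. A parallel decline in inducible nitric oxide synthase links that inhibition to one component of the inflammatory response.

Dimethyl sulfoxide could conceivably alter Notch1 expression, but it is present at 0.1% in the vehicle and at both doses. Any effect is therefore shared and cannot itself generate a dose trend. Distorting the comparison would require a strong interaction with DAPT, which is implausible at this low solvent concentration.

The inhibitor concentration merits more attention, since 20–40 μM exceeds what many cells need and could bring toxicity or off-target effects. Normalising to total protein largely removes simple cell loss as an explanation, and the similar dose dependence of the two proteins favours an on-target effect. A viability check and an unrelated γ-secretase inhibitor would tighten that attribution, but nothing in the supposed result points to toxicity.

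The findings would support a contribution of γ-secretase activity to inducible nitric oxide synthase induction by lipopolysaccharide and interferon-γ, both with and without irradiation. This is consistent with a role in inflammatory polarization, although further markers would be needed to describe the whole phenotype. Notch1 is a plausible mediator but is not established, because γ-secretase has many substrates. Similar proportional reductions under both light conditions give no evidence that irradiation changes this dependence or acts through Notch, and four mice would not exclude a modest interaction.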